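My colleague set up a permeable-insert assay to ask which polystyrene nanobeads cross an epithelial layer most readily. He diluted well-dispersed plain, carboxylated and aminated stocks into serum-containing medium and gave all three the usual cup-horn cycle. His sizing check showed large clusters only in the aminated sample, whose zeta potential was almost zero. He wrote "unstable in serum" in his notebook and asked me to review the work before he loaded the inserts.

That verdict is premature, because every tube was sonicated. A cycle harmless to the other surfaces can itself clump aminated beads, which may otherwise stay mostly single at first, even with little charge. Those clumps could masquerade as poor transport.

He should divide a fresh dilution, sonicate one portion, merely vortex the other, and size both at once beside bead-free medium. If only the sonicated portion clumps, he should load freshly vortexed beads. If both do, he should examine the medium, concentration and stock. The effect is documented for few conditions, so his own comparison decides.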